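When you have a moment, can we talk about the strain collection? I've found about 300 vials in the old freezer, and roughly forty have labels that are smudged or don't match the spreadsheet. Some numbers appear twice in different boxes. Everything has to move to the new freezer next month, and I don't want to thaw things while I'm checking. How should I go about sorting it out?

Inventory and move everything frozen, and leave identifying the doubtful vials until afterwards, so the deadline doesn't force any guesses.

- Prepare first. Save an untouched copy of the spreadsheet, confirm that the new freezer holds temperature, and prechill numbered boxes.
- Work on one box at a time, bedded in dry ice in a ventilated room, with one person reading and another recording. Photograph the layout and labels before moving anything, since neighbouring vials are often your best clue.
- Give every vial a unique new ID, recording its old label and both positions. Use labels made for frozen surfaces, and avoid wiping with ethanol, which removes ink.
- Put smudged, mismatched and duplicate-numbered vials in a query box. Treat duplicates as different strains until dates, notebooks or former owners show that they're backups.

After the move, test only the unresolved vials that somebody needs. Scrape a little from the frozen surface and streak it, with no thawing required. Check markers or use a diagnostic PCR, and sequence any plasmid. Sequencing 16S or ITS helps with unknown organisms, but won't distinguish related lab strains.

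If an important strain stays uncertain, sequence its genome or reorder it, whichever is cheaper. Circulate the list before discarding anything, and back up irreplaceable strains in a separate freezer.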